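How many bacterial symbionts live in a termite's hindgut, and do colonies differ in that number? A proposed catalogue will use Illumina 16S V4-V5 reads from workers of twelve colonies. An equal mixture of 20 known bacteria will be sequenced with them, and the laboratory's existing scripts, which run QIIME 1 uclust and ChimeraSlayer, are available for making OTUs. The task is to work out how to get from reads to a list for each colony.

The known mixture is even, whereas a hindgut contains both common and scarce organisms. That difference limits what the mixture can tell us about filtering.

Write the observed OTU count at cutoff c as S(c) = T − L(c) + A(c). Here T is true richness, L counts real members missed or discarded, and A counts surviving spurious OTUs. Raising c reduces A but can increase L. Obtaining S = 20 in the mixture therefore shows only that A equals L. It does not show that either is zero.

Each known member starts at 5%, so a cutoff could spare all twenty and still exclude a symbiont at 0.05%. Whether scarce hindgut OTUs really are symbionts is an open question, since many might be artefacts. The cutoff must therefore be judged on hindgut material too.

Most importantly, A depends heavily on software. With V4-V5 reads, uclust can leave hundreds of false OTUs in such a mixture, while UPARSE, denoisers and mothur (discarding sequences with up to three reads) typically leave around a dozen or fewer. We can thus reduce A without raising c, which gives the procedure.

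1. Delete one-read and two-read OTUs, then those with totals below 0.00005 × N, where N is the dataset's read count.
2. Measure L in the mixture by searching for every member.
3. If S remains several times 20, examine the extras for chimeras and contamination, and adopt one of those other pipelines.
4. With software fixed and colony labels masked, vary c above and below 0.005% on the mixture and replicate libraries from a few guts.
5. Reduce c if it discards known members, or repeatable sequences unexplained by chimeras, contamination or errors from abundant sequences. Accept it if losses are mainly sporadic and conclusions are stable across values.
6. Verify any colony differences after rarefying.

Build the catalogue at the mild cutoff unless the gut replicates also justify a higher one.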